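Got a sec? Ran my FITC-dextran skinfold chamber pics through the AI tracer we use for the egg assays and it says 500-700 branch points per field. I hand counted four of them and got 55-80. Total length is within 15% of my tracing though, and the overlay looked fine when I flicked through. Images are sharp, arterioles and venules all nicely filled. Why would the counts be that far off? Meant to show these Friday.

Trust your hand counts for now. Most likely the tracer is reading your widest vessels as meshes of small ones, perhaps because their width and texture are unfamiliar to a model trained on egg photos. Each short false link adds junctions but hardly any length, which explains why length agrees and the overlay looks fine at normal zoom.

Open one field you counted, display the skeleton and branch points, and zoom right in on the widest venule. It should have one centreline, with points only where real branches leave. Look for these, likeliest first:

- Loops, ladders or parallel tracks inside it are false. If the mask just has holes, often from red cell shadows, try a Gaussian blur of 1 to 2 pixels and fill only small holes, since filling everything erases real vessel loops.
- Several points on one fork mean it is counting that junction repeatedly. Merge points within about one vessel diameter.
- Short whiskers along the vessel come from rough mask edges. Smooth the mask and prune terminal branches shorter than about one vessel diameter.
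- Points where arterioles cross venules are false junctions. These need manual correction, but won't explain a ninefold gap alone.

If you skipped capillaries and the tracer includes them, that could explain part of the gap. Check the pixel size too, and whether the model expects dark vessels on a light background, as in egg photos. If so, try an inverted copy.

If the tracer has no cleanup settings, export its masks to Fiji, clean them, then run Skeletonize and Analyze Skeleton. Use the junction count rather than junction voxels. The "prune ends" option can remove real terminal branches, so prune by length instead.

Cleanup may not be enough, so tune on two of your counted fields and test on the other two, plus a couple of fresh ones covering each group. If counts land within roughly 10 to 20% and the points sit on real forks, even along the widest vessels, rerun everything with those settings. Otherwise the model may need retraining on chamber images.

If it isn't sorted by Thursday, show the automated lengths with your manual check, plus blinded hand counts by one person from a few fields per animal. Don't just divide by nine, because the error probably varies with vessel width, so a treatment that dilates vessels could look like extra branching.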